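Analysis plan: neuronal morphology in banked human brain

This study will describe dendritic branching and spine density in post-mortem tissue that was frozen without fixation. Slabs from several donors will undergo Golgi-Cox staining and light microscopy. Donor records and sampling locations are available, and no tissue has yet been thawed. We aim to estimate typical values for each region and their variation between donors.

**Preparation.** The primary analysis will use tissue impregnated in an ice-water bath for 30 days. At room temperature, thawed tissue undergoes autolysis and may show only about a quarter as many neurons, so our estimates would partly describe decay.

Barely thawed slabs will be trimmed to 3 mm and placed promptly in chilled solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate. Jars will remain sealed, dark and iced, with chilled replacements on days 1, 8, 15, 22 and 28. Three days in 30% sucrose will precede cryosectioning at 100 µm.

**Outcomes.** We will record somata per field, spines per 100 µm and Sholl intersections, excluding stained vessels. Spines and branching will determine whether staining is complete, since soma counts plateau sooner.

**Limitations.** We accept somewhat shorter visible dendrites and will report reach as a lower bound. Support for this approach is thin outside cerebellum, so a warmer test piece, matched for donor, region and depth, will be analysed separately to check both yield and reach.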